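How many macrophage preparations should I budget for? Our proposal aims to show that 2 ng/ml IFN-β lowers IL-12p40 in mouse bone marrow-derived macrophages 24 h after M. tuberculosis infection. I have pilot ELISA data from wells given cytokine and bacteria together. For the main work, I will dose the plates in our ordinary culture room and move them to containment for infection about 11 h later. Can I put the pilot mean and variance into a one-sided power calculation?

The usual approach is to carry the pilot effect straight into the calculation, but your pilot used a different schedule, and the effect may change sign. IFN-β given within about 2 h before infection suppresses IL-12p40 and TNF-α. Given 8–12 h ahead, it enhances p40 and, more weakly, TNF-α, although IL-10 still rises. No sample size will rescue a one-sided test pointing the wrong way.

Either dose at infection, as in your pilot, or get a new estimate as follows.

1. Add IFN-β 11, 8, 4, 2 and 0 h before a common infection time, and harvest everything 24 h after infection. Apply one washout rule throughout, so that early exposure is not confounded with continued exposure.
2. For each lead, divide treated p40 by p40 in matched untreated, infected wells. Repeat with independent preparations to estimate the ratios and where they cross one.
3. Measure IL-10, TNF-α and IL-1β too. Expect IL-1β suppression to fade at long leads without reversing. Accept a p40 reversal only if the 0 h wells show suppression in the same run.
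4. Take the mean, d, and standard deviation, s, of the log ratios at your chosen lead. For 80% power at a two-sided 5% level, you need roughly 8(s/d)² + 2 preparations.
5. If you will claim IL-10 dependence, budget for each schedule with and without IL-10 signaling. Compare proportional changes, because removing that signaling lifts the baseline.
6. Budget separately for any type I IFN receptor knockout. Without added IFN-γ, those cells make less p40, so you cannot just invert your pilot effect.

The new pilot matters because support for the reversal is narrow and may not extend to your strain. Keep the aim worded around p40 in culture, since more p40 establishes neither bioactive IL-12p70 nor protection in animals.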